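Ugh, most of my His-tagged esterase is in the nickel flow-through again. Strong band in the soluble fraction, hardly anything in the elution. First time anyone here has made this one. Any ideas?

With a new construct, my first suspect is a buried His tag, but rule out the buffer first because that's quicker. Binding wants pH 7.5 to 8, about 300 mM NaCl, no more than 10 mM imidazole, no EDTA (check the inhibitor tablets) and little or no DTT. Try a little flow-through on fresh resin for an hour at 4 °C, after exchanging it into that buffer without imidazole. If it binds, the problem was your buffer, resin or contact time.

Alongside that, test some in 8 M urea or 6 M guanidine at pH 8. Binding only when denatured means the tag is hidden, either by the fold or in soluble aggregates. Move it to the other end, add a flexible linker or use His10. If size exclusion puts the protein in the void, try expressing at 18 °C or as a His-SUMO or MBP fusion.

If neither binds, the tag may be missing. Run an anti-His blot and check the sequence for a frame error or a stop codon before a C-terminal tag. An N-terminal tag can also leave with a signal peptide, which many esterases have. Compare with uninduced cells too, to make sure that strong band is yours.

Keep the flow-through, since you can still purify it by ion exchange and size exclusion, tracking activity with p-nitrophenyl acetate. Leave out PMSF, which can inactivate serine esterases.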